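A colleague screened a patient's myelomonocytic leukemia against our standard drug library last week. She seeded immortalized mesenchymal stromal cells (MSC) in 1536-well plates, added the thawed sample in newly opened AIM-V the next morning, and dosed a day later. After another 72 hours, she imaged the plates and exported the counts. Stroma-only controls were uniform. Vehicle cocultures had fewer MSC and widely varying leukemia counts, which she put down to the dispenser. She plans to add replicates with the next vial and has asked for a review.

Repeat the screen with the leukemia cells suspended in AIM-V that has spent three days on MSC. First, open the vehicle coculture images and look for holes and dense clumps. Primary leukemia cells added in fresh medium can detach a healthy monolayer, and software cannot separate the cells in the resulting aggregates. That would explain both the low MSC counts and the scatter, while leaving stroma-only controls untouched. More replicates would only measure more damaged wells. If detachment is strong, discard the potency estimates.

The repeat needs about six days of preparation.

1. Seed dishes of MSC in growth medium, separate from those needed for the assay plates.
2. Three days before the thaw, when they are about 70% confluent, rinse with PBS and feed with AIM-V.
3. The day before the thaw, plate 900 washed MSC per well in 4 µL of fresh AIM-V, so that no exchange is needed later.
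4. On the day, take the conditioned medium off the dishes and centrifuge it to remove floating MSC. Without diluting or storing it, use it to bring the leukemia cells to 2,500 per µL.
5. Leave the 4 µL in place and gently add 2 µL. Each well now has 5,000 leukemia cells and one third conditioned medium.
6. Wait 24 hours, add drugs in minimal volume, and image after a further 72 hours.

She should inspect the cocultures before dosing and at readout, then recheck vehicle counts. Some layers still detach strongly, and those screens need repeating. Viability may be slightly lower on day one, but should be similar by day four.

The mechanism is unknown, and the supporting evidence is small and comes from one MSC line. She can check our setup by splitting several samples between the two media. Where neither layer detaches, final viability and half-maximal concentrations should differ no more than independent repeats do.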